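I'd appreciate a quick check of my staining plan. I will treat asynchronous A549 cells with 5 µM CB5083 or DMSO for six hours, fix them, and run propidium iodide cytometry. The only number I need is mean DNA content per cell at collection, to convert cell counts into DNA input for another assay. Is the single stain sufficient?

The standard DNA profile has a blind spot for speed: with this treatment it looks normal despite much slower replication. Anyone interpreting retained CDC45 would therefore need to follow cells labeled with EdU beforehand. You only need the DNA present at collection, which the stain measures directly.

Treat with RNase, stain equal cell numbers identically, and exclude debris and doublets. Divide each sample's mean linear fluorescence by its G1 peak, then multiply by the cell count to obtain G1-cell equivalents of DNA. Go ahead with propidium iodide alone.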